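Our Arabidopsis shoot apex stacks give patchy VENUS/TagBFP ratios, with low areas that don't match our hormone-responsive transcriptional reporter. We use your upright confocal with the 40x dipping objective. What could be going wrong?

My first suspect is uneven light loss through the tissue. The 405 nm excitation and blue emission fade faster with depth than the VENUS wavelengths, so deep or shaded nuclei read high and exposed ones look low by comparison. Plot ratio against depth below the surface and see whether the patches follow slopes or overhanging buds. If so, dissect those buds away, mount the apex upright and analyze only the L1. Check for bubbles on the objective too.

Next, look at the raw channels in a low patch. Unusually bright or diffuse blue suggests autofluorescence from dissection damage, which you can confirm with a nontransgenic apex and, at the end of the session, propidium iodide. Dissect more gently and allow several hours of recovery on medium. Weak yellow across a previously scanned region suggests bleaching, so find your sample in transmitted light and image VENUS first.

Processing can also create patches. Segment nuclei in 3D on TagBFP, subtract background from each channel, and divide the nuclear means, excluding saturated or very dim nuclei. If nuclei have colored fringes in the overlay, correct the channel offset using multicolor beads. If the apex is drifting, anchor it more firmly and switch channels by line.

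The quickest overall test is to image one apex, tilt it a little and image it again. Patches that shift relative to the cells are optical, while those that stay with the same cells belong to the sample. A nondegradable version of the sensor, if you have one, then shows whether they depend on the degron. You'll need that control if yours is a pRPS5a-driven VENUS-2A-TagBFP design and one low area sits at the inflorescence meristem center, because that design reads lower there even without a degron.

If the patches recur at the same positions across apices and are absent from that control, they may well be real. Assuming yours is a degron sensor, a low ratio means high hormone perception, whereas transcriptional output lags and depends on each cell's competence to respond. The two often disagree at the apex. A hormone treatment should confirm this by lowering the surrounding ratios toward those of the patches.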